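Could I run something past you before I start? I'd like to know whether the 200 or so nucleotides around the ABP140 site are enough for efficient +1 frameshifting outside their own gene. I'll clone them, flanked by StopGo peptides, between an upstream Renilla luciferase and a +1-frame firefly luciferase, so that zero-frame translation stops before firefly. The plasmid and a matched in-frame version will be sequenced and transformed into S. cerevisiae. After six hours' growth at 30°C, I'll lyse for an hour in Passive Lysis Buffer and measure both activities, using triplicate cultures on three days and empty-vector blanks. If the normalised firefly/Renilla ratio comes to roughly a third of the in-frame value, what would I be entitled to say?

I picture a ribosome reaching CUU AGG C and waiting for the scarce tRNA that reads AGG. During that pause it either slips into the +1 frame or continues to a zero-frame stop. Could it then reinitiate and make firefly anyway? Yeast ribosomes do that well after very short reading frames, but this one has just translated all of Renilla and shed its initiation factors. It would need to restart productively about a third of the time to explain the result, and I would expect roughly a percent or less.

Next I wonder whether the cell is still in the right state. After six hours at a sensible starting density it should be growing actively. Once in lysis buffer, its contents are diluted and translation effectively stops, so that hour adds no meaningful frameshifting. StopGo releases essentially the same enzymes from both constructs, so any loss of activity during the wait should largely cancel.

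I think you could say that this roughly 200-nucleotide segment is sufficient for efficient +1 frameshifting outside its own gene, at about 33% in this reporter under these growth conditions. That would not establish which flanking nucleotides are needed or the exact efficiency on native ABP140 mRNA.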